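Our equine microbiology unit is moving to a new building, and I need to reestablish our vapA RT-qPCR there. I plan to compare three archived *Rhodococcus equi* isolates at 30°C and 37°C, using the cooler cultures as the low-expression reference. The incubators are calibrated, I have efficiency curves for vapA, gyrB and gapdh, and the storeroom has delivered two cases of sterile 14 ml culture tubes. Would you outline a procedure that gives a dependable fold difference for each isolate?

Set those cases aside for now and obtain glass tubes. Disposable plastic can make the bacteria express vapA at 30°C, even with the pH correct. An affected reference may carry tens of times more transcript than it should, making a normally regulated isolate seem almost indifferent to temperature.

1. Put the word "glass" on the worksheet wherever cells grow, beginning with the starters. Otherwise, someone will reasonably reach for a disposable.
2. Start each isolate overnight in brain heart infusion, approximately pH 7, at 30°C and 200 rpm.
3. Adjust to OD600 0.1 and dispense 3 ml into 16 mm glass tubes, leaving the caps loose. Each isolate needs three independent cultures at 30°C and matching ones at 37°C.
4. Use preliminary growth curves to take all cultures at the same phase. Check for a fall in pH, then get the cells into RNA stabilizer quickly. You can pellet them briefly in plastic, but do not leave them standing in it.
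5. Convert each gene's readings using Q = A^ΔCq. Here A is the measured per-cycle amplification factor, and ΔCq is that isolate's 30°C glass Cq minus the test Cq. After confirming that gyrB and gapdh are stable, divide the Q for vapA by the geometric mean of theirs.
6. Anticipate a difference in the hundredfold range, with faint but quantifiable transcript and no VapA immunoblot band at 30°C. Base your pass limits on your own replicates. Should the gap be small, find out which tubes were used before altering the assay.

If you must use the delivered stock, read the lot numbers on both cases, because identical products can behave differently. Grow 30°C cultures in several tubes per lot next to glass, with the same volume and shaking. Approve a lot only if the difference lies within replicate variation, and note its number. Switching polymers, even to PTFE, or autoclaving or siliconizing the tubes still calls for this test.

The supporting evidence is slim, and the size of the effect during exponential growth is unknown, so run that check with your own isolates at your chosen harvest point.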